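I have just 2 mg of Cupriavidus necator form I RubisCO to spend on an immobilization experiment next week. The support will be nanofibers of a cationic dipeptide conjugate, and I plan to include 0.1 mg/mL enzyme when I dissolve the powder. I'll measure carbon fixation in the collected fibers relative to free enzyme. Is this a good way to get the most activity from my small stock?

Keep the enzyme in storage until the fibers are finished and isolated. Certain conjugates of this class inhibit bacterial RubisCO in their fresh, unassembled state, so including it from the start risks poor recovery that shifts with each batch. Loading isolated scaffolds consistently recovers more.

Make 2.5–5 mM peptide in 50 mM Bicine-NaOH with 10 mM magnesium chloride at pH 8.0. Give it 15 seconds of sonication and 64–72 hours at room temperature. Collect the fibers at 418,000 g for an hour at 4 °C, and replace all the supernatant with fresh buffer. That exchange works whether the inhibitor is free monomer, as seems likely, or trifluoroacetic acid carried over from synthesis.

Now add your 0.1 mg/mL RubisCO to about 0.8 mg/mL fibers. Include 1 mg/mL bovine serum albumin, which improves recovery on lightly loaded nanofibers. After 16–20 hours at 4 °C, spin again, resuspend, and assay. Budget for about half to four-fifths of the free enzyme's activity, and start the fibers four days before your assay.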